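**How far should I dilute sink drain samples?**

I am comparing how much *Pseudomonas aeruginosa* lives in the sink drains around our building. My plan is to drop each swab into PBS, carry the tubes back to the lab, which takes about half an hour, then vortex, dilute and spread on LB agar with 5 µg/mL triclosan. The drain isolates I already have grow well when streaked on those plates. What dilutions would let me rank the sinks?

**Best answer:** Plate undiluted through 10⁻⁵, but switch to Vogel–Bonner minimal (VBM) agar without triclosan. Half an hour in PBS can stop living, normally resistant *P. aeruginosa* from forming colonies on LB-triclosan, which streaking would never reveal. The shortfall varies with strain and apparently with plating density, so it could reorder your sinks. Alternatively, keep your plates and use chilled LB broth from swabbing onward, working quickly. Neither fix is established for drains, so confirm colony identities and check that PBS-held isolates give matching counts on VBM and plain LB.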